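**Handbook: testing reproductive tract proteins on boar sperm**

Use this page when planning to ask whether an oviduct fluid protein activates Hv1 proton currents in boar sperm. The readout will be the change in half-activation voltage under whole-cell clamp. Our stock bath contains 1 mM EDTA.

1. **Compare plain bath, protein, EDTA and both on a few cells first.** Chelators can hide activation: 1 mM bath EGTA shifts human Hv1 roughly −40 mV in HEK293T cells and masks albumin's effect. Human sperm still respond to albumin in EDTA, but your combination could go either way.
2. **Match pH and free magnesium,** so neither confounds the comparison.
3. **If the response survives EDTA, keep the stock bath,** using EDTA alone as baseline.
4. **If it appears only in plain bath, omit EDTA.** Because simply capturing inhibitory metals could also score, test for metal removal and channel binding.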